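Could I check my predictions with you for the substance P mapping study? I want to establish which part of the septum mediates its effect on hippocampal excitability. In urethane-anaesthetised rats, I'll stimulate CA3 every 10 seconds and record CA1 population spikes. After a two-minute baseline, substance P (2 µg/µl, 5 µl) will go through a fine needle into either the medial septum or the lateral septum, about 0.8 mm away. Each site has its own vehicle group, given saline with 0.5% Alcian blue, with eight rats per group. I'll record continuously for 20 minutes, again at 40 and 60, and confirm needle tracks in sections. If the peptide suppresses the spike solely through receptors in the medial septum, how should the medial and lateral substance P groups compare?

Your comparison depends on each injection staying near its own site, so consider the fluid itself. Five microlitres is 5 mm³, a sphere about 1.1 mm in radius. If it travels through extracellular space, roughly a fifth of tissue volume, the radius approaches 1.8 mm before any diffusion. Your sites are only 0.8 mm apart. The peptide is also about 1.5 mM, against nanomolar receptor affinity, so even a thousandfold dilution leaves an active concentration. Peptidases, methionine oxidation and adsorption to tubing are unlikely to remove enough to restore selectivity. Backflow along the needle and entry into the neighbouring lateral ventricle would spread it further, while the tracks would still look correctly placed.

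The vehicle may also have effects of its own. That much saline can distend the septum and disturb its output. Alcian blue is a polycation that binds matrix and cell surfaces, so it should be in the peptide solution too, and its stain may understate how far the peptide travels. With matched solutions, your vehicle groups should reveal any pressure or dye effect, and needle injury and urethane are shared across groups. None of these controls addresses peptide spread, however.

Even if only medial septal receptors are responsible, you should expect both substance P groups to show suppression relative to vehicle, probably of similar size. The lateral response might start slightly later or be somewhat weaker, but that group will not be a negative control, and you could wrongly conclude that both regions mediate the effect.

To map the site, reduce the volume to about 0.1 µl, giving a rough initial radius of 0.3 to 0.5 mm. Infuse slowly, use the lowest dose that works reliably in the medial septum, and check spread with a labelled peptide. Under those conditions, your hypothesis predicts prompt medial suppression and a weak, delayed or absent lateral response.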